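When an antibody fragment is captured on Protein L from bovine plasma, bovine proteins come with it, even though binding charts list Protein L as not binding bovine immunoglobulin. With a tandem scFv (two linked antibody binding units with no Fc region) from transgenic cattle, the captured material contains bovine IgG, albumin–product complexes and bovine kappa light chain. A species assigned to kappa chain, about 50 kDa on nonreducing gels, stays with the 57 kDa product monomer through size exclusion. Capture followed by size exclusion therefore does not ensure purity, even if the monomer elutes as a single peak.

One possible reason is that IgG is so abundant in plasma that slight retention on the resin matters. Alternatively, the contaminants may ride along on the product itself. Either way, you can remove most of the IgG with a resin that binds it and lets the product pass.

Use Protein G for this. It is easy to dismiss because an scFv has no Fc for it to capture, but that is what makes it useful here. Precipitate the plasma with 50% saturated ammonium sulfate, which brings down most of the product and leaves most albumin in solution. Redissolve the pellet in phosphate-buffered saline, capture on Protein L, elute with acid, neutralize and exchange into phosphate-buffered saline at pH 7.2. Then pass the eluate over Protein G and keep the flow-through. Protein G removes more IgG than Protein A does, although how much product is lost at this step isn't established.

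The cleanup is partial, because a little IgG, albumin complexes and kappa chain remain. Size exclusion on Superdex 200 is a workable next step and gives a monomer fraction with little albumin. This monomer still directs immune cells to kill antigen-positive tumor cells and leaves the viability of antigen-negative ones unchanged, but whether kappa chain alters its potency isn't established.

This behavior is known for one tandem scFv in plasma, and it isn't established for other fragments or for serum-supplemented cultures. For those, pass a small portion of the Protein L eluate over Protein G, and measure both bovine IgG and product before and after, matched for dilution. Adopt the step if IgG falls and the product comes through, since some Fc-free fragments, including Fabs, can bind Protein G.

Cultures free of bovine material need no such step. For a tandem scFv from bovine plasma, include the Protein G flow-through step by default, and expect some kappa chain to remain in the monomer.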